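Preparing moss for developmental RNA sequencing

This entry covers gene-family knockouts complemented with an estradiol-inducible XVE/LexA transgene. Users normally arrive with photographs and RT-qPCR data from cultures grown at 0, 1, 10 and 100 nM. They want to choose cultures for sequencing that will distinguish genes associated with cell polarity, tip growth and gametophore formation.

Map rescue closely below 1 nM before choosing sequencing samples.

1. Plate at 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM β-estradiol, because doublings can separate states that tenfold steps miss.
2. Include 5 nM and 1 µM, since some lines need much more. If 1 µM improves expression or rescue, titrate from 1 nM to 1 µM.
3. Select samples by phenotype, because RT-qPCR may blur low doses and expression may never reach the wild-type family total.
4. Recentre with twofold steps as needed, since these doses derive from one construct.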